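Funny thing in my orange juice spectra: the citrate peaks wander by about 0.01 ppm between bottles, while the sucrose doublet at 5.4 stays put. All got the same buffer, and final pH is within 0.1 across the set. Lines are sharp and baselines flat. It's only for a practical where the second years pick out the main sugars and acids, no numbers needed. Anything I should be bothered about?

No, that's normal for citrate, and your spectra are fine for the practical.

Citric acid has pKa values of roughly 3.1, 4.8 and 6.4, so its shifts respond to pH over a wide range, and a difference of 0.1 can be enough to move them by 0.01 ppm. It also binds calcium and magnesium, which vary between juices even after buffering. Sucrose has nothing that ionises at these pH values, so its steady doublet, together with your sharp lines, tells you that referencing and shimming are in good order. There's no need to remake anything.

On the handout, give citrate as a region, roughly 2.5 to 3.0 ppm depending on your buffer, and have students find it by pattern: two doublets leaning towards each other, with a coupling of about 15 to 16 Hz. Warn them that malate has smaller multiplets nearby. For the sugars, sucrose at 5.4 ppm makes a good starting landmark, followed by the glucose doublets near 5.23 and 4.64, although water suppression may weaken the latter.

An overlay of a few bottles would also make a nice discussion question: why does the acid move while the sugar stays put?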